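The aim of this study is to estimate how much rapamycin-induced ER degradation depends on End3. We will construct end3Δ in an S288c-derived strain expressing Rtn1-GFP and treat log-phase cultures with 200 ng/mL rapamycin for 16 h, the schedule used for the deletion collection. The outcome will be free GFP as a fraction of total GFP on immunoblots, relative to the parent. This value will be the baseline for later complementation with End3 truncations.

Cleavage will be interpreted only after survival is established. Newly made end3Δ cells are too damaged for analysis after 16 h in rapamycin, and a blot cannot separate failed ER-phagy from death. The library strain looks far healthier, perhaps because it acquired a suppressor. That comparison lacks counts and covers a single library strain, so we will make our own.

1. Verify by PCR that END3 is absent from the library strain and two independent new knockouts. Discard any that retains it.
2. Compare their high-temperature growth with the parent's. If both new knockouts are sensitive and the library strain is resistant, plan from the new ones, whatever the cause.
3. Count dead cells with a viability stain after 3 and 16 h in 200 ng/mL rapamycin. This step determines the assay and precedes any degron construction.
4. If the knockouts die, build a strain with auxin degrons on End3 and Pan1 and fluorescent tags on Atg40 and Atg11. Pretreat with 250 μM auxin (IAA) for 90 min, add rapamycin, and score colocalization at 3 h. We will not extend this overnight, since anecdotally depleted cells also become too sick.
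5. Include vehicle, pre-rapamycin and IAA-treated wild-type controls. Accept a run only if colocalization rises in the rapamycin-treated controls and the depleted cells remain alive. Joint depletion prevents this rise. Because the step is early, a normal result would not exclude a later block.
6. Measure degradation at 16 h in myo5Δ, scs2Δ scs22Δ or osh2Δ osh3Δ, which remain assayable. These implicate the ER-endocytic contact site without testing END3 itself. Do not substitute rvs167Δ, which blocks endocytosis but not ER-phagy.

If the new knockouts survive 16 h, cleavage remains the primary outcome and the complementation baseline. If they die, we will report no end3Δ cleavage value and make 3 h colocalization the primary outcome.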